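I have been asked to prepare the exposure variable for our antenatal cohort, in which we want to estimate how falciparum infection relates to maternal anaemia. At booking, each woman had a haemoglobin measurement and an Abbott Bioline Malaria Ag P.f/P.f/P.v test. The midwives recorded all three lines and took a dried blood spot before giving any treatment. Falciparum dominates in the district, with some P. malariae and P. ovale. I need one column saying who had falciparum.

Each line forms when antibodies capture a parasite antigen: HRP2 at T1, falciparum pLDH at T2 and vivax pLDH at T3. But T2 also reacts with malariae and ovale, probably through shared epitopes, and T2 alone appears to be their usual result. If I accept "either falciparum line", I will attribute their effects on haemoglobin to falciparum.

So my column cannot be a simple yes or no. T1, with or without T2, becomes falciparum, and T3 alone becomes vivax, although neither excludes coinfection. T2 alone becomes "malaria positive, species unresolved". Those women count as infected, but I will not put them in the falciparum group even as a placeholder.

I will request four-species PCR on their spots and refer anyone with ovale to the clinicians for a relapse prevention assessment that takes pregnancy into account. If PCR is unavailable, I will show falciparum positivity with and without the unresolved group.

The evidence is thin and laboratories disagree, so I also need to tabulate our own line patterns against PCR species.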